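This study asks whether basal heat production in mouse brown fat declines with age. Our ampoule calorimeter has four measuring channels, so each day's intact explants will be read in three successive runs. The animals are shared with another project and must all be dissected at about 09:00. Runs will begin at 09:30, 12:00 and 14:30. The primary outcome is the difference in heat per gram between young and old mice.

All explants awaiting a channel will be kept in nutrient medium at 37 °C and loaded within six hours of excision. Under these conditions basal output should remain close to that of fresh tissue.

**Rationale.** Putting the queue on ice would make later runs incomparable with the first. Chilling can remove around half of brown fat's resting heat, and neither BIOPS preservation buffer nor warming during equilibration reliably prevents that deficit. Adjusting for run would not rescue the age comparison, since we cannot assume that both ages lose the same amount.

**Handling.** Pieces of 4–22 mg will go directly into prewarmed high-glucose DMEM supplemented with HEPES, stabilized glutamine and 1% bovine serum albumin. Ages will be balanced across dissection order, runs and channels over the study. We will log excision and loading times. Samples will not wait on the bench, because room temperature has not been validated.

**Measurement.** Each piece will be weighed and placed in assay DMEM. Medium volume will equal a fixed total fill minus tissue volume, taking 1 mg as 1 µL. One channel per run will contain medium alone. Sealed ampoules will equilibrate for about 45 minutes.

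**Primary analysis.** We will subtract the blank, integrate over an identical interval after sealing, and divide by mass. The interval will end before any cumulative curve flattens. We will estimate the age difference and its 95% confidence interval with the mouse as the unit, accounting for day and run.

**Validation.** Evidence for warm storage comes from few samples, so small losses remain possible. On separate pilot days, tissue kept for our longest delay will be run beside newly excised, age-matched tissue. We will report the ratio of their absolute basal outputs per gram with its interval. Responsiveness to isoproterenol will not be an acceptance criterion, because stimulated output can remain normal when the baseline has fallen.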